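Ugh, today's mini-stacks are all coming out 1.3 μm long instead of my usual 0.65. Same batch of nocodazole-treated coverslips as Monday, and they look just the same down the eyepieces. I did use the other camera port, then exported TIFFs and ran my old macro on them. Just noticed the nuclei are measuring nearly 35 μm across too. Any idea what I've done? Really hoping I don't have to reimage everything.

You've almost certainly got the wrong pixel size, and you shouldn't need to reimage. The nuclei look about twice their usual size too, which points to a scaling error. The other port probably has different magnification, camera pixels or binning, and either your macro applies Monday's scale or the TIFF export lost the right one.

1. Open an original file through Bio-Formats and compare its pixel size under Image > Properties with the TIFF's. Check that the pixel dimensions match too, in case the export resized it.
2. Search the macro for Set Scale, setVoxelSize or a hardcoded conversion, and make sure Global is unticked in Fiji's Set Scale dialog.
3. Image a stage micrometer through today's port with the same objective and binning, since metadata can miss an adapter. Expect about half the μm per pixel you've been using. Without a micrometer, divide the camera pixel size times binning by the total magnification.
4. Enter the measured value and rerun the macro. Don't just halve the results, because size filters will have selected different objects. Any radii set in pixels need roughly doubling, and pixel area limits quadrupling.

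Your mini-stacks should return to about 0.65 μm and the nuclei to about 17 μm. Lengths will then be usable, but intensities won't be directly comparable with Monday's without a shared standard.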